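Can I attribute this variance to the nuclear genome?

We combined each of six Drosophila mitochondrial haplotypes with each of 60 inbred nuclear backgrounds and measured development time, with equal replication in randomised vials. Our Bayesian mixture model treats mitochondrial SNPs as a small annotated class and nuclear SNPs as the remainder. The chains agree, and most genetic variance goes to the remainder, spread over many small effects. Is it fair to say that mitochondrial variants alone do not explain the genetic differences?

Yes, it is. A large remainder class can borrow signal from a small annotated class when their genotypes are correlated, as with SNPs in linkage disequilibrium. In that situation you would simulate phenotypes before trusting the split.

You paired every haplotype equally with every background, however, so genotypes in your two classes are uncorrelated. Nuclear SNPs cannot substitute for mitochondrial ones. Report each class's variance with its credible interval, and read the nuclear share in the usual way, as a real contribution from outside your annotation.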